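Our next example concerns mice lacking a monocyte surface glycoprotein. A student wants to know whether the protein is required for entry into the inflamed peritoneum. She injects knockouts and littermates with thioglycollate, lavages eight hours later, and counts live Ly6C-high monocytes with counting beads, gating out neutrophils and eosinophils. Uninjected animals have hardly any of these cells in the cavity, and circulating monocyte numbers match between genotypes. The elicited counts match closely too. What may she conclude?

Look at the collection time, which is eight hours. She is sampling a population that started near zero and is still building up, so its size chiefly reflects how many cells have come in.

You would have reason to hesitate over macrophages counted on day 4. By then, losses have had days to shape the total, and cells that both arrive and depart slowly could plausibly give an ordinary count. To call migration normal from that experiment, you would add a four-hour comparison of lipopolysaccharide with vehicle to provoke exit, together with a transwell assay.

In her experiment, there has been little opportunity for slow departure to compensate for slow arrival. The blood supplies similar numbers of cells, and arrival is exactly what she asked about. The usual analysis is therefore right.

She should compare log counts, treating each mouse as one observation, and report the knockout-to-control ratio with its confidence interval. If that interval excludes a reduction large enough to matter, she can conclude that early entry in this model does not require the protein.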